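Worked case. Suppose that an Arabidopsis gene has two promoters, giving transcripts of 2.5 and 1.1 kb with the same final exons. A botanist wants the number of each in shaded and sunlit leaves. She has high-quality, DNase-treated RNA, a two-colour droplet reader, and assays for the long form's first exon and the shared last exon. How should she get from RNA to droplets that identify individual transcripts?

Notice that the short form is recognised by something it lacks. Wherever an absence defines a class, an incomplete record of a larger object can be assigned to that class by mistake.

The record here is cDNA. If reverse transcriptase stops early, or copies the two exons onto separate strands, a long transcript produces a last-exon-only droplet. The botanist would then credit the downstream promoter with RNA made by the upstream one.

She should aim for one continuous cDNA per transcript. To get it, she places one gene-specific primer just beyond the last-exon amplicon and copies about 500 ng of RNA in a tube with SuperScript IV, omitting hexamers and other reverse primers. She then dilutes the cDNA until fewer than 20% of droplets contain any target, which limits chance pairings.

This approach can retain linkage over almost 3 kb in mammalian RNA, but its performance in leaves has to be established. Both one-step and two-step workflows can create apparent fragments, and results vary among laboratories for unknown reasons. She should therefore process a full-length synthetic version of the long transcript first. Its Poisson-corrected intact fraction should approach that measured by electrophoresis. If it falls well below, she cannot yet count last-exon-only droplets as short transcripts.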